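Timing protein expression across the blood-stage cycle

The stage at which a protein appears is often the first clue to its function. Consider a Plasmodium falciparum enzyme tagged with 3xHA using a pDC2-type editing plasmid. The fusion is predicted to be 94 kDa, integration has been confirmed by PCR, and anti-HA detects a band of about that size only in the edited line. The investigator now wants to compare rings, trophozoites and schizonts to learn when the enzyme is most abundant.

First blot the line beside stage-matched parasites expressing the same Cas9 but no tagged target. These plasmids often encode 3xHA-Cas9, which can persist and give bands near 168 and 95 kDa. The parent reveals neither, so the profile could end up tracking Cas9. The control counts only if it shows the 168 kDa band. Run a long gel, image it whole, and follow only a band absent from both control and parent. If bands overlap, use an enzyme-specific antibody. The smaller band is only presumed to be a fragment, so test each line.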